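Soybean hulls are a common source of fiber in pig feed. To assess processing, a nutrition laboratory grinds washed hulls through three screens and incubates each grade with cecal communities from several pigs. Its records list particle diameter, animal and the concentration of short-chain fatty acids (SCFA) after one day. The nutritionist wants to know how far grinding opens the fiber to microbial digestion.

Such measurements arise as microbes ferment carbohydrate and acids accumulate in a closed tube. The hulls supply both food and solid surface, and grinding alters both at once. Surfaces may offer attachment sites or separate niches. Although the mechanism is unproven, inert particles can raise SCFA modestly, fine ones most, even after 24 hours in 5% glucose. Comparing hull grades alone may therefore overstate the gain in nutrient access.

The evidence is limited and varies among laboratories, so test whether pig communities respond this way.

1. Place 20 mg of each hull grade in 2 mL of minimal medium with 0.05% glucose. Include a tube without hulls.
2. Prepare washed glass beads of corresponding diameters, at several masses from 0 to 500 mg per tube.
3. Feed all bead tubes and their particle-free controls the same soluble carbon. This step is essential, because unfed cultures produce too little acid to show a physical effect. Run one set at 5% glucose and another at a concentration yielding about as much SCFA as the hulls.
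4. Inoculate every condition at 1% from overnight cultures of the same five or more pigs. Incubate anaerobically at 37°C for 24 hours.
5. Fit SCFA ~ bead size + bead mass + (1 | pig). Look for output that increases with mass and decreases with diameter.
6. Measure pH in sterile and inoculated tubes, and try another bead material, because alkali from glass can mimic that pattern.
7. Compare the fine-minus-coarse differences for beads and hulls at similar surface area. For spheres, area = 6 × mass / (density × diameter).

Yield matching, area matching and the leaching checks are precautions that remain untested. Because shape, surface chemistry and carbon supply differ, the hull difference left after allowing for beads is only a rough estimate of improved access.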